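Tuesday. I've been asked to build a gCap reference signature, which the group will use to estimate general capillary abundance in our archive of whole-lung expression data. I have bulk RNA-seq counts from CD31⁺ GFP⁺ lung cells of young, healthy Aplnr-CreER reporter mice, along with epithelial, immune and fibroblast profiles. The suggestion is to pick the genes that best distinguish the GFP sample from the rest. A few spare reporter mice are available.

These counts come from whichever cells switched on the reporter, survived digestion and were lysed together. Most are gCap, but the driver reaches arteries and veins too, including large ones. They hold about 4% of labeled cells in tissue. I can't use that as a correction factor, because imaging may skip the smallest vessels and nobody has measured the sort's purity.

My gene selection makes this matter. A venous gene absent from epithelium, leukocytes and fibroblasts would look beautifully specific, and I would end up counting veins as capillaries. Abundant Gpihbp1 can't reassure me, as labeled venules share it.

I'll therefore mark the existing profiles as gCap-enriched and use the spare mice for a pilot. Within CD31⁺ GFP⁺ cells, I'll try rejecting CD157⁺ events and keeping Kit-high ones, with fluorescence-minus-one controls for both. Then I'll compare Slc6a2, Amigo2 and Gja5 across the parent, kept and rejected fractions. If these venous and arterial transcripts fall in the kept cells, that fraction becomes my reference. Otherwise, I'll build it from gCap cells identified by single-cell sequencing.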